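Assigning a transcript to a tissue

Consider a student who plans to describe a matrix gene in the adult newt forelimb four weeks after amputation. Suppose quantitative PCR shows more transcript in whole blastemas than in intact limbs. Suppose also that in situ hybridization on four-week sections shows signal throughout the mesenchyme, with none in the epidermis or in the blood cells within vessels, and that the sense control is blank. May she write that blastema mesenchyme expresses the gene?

She may. The PCR measures how abundant the transcript is, and the sections show where it is.

Such a statement goes wrong when it rests on homogenized tissue alone. The red cells of adult newts keep their nuclei, contain transcripts for growth factors and matrix metalloproteases, and form clumps in the vessels of the regenerating limb. A gene can therefore look enriched while belonging to blood, as Newtic1 does in the forelimb. Laboratories have obtained differing results on the red cell contribution, which is why each investigator should examine it in the material at hand.

This student's sections already provide that examination. They come from the same stage as the RNA, which matters because the clumps develop over weeks. They detect the transcript itself, so movement of a secreted protein cannot confuse the reading. Above all, blood cells are visible and unlabeled while the mesenchyme around them is labeled. Purifying erythrocytes would add nothing that her claim requires.

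She can therefore finish in the ordinary way.

1. She calculates expression relative to intact limb, using stable reference genes and treating each animal as one replicate.

2. She photographs the antisense and sense sections with identical settings, so that readers can judge the background.

3. She chooses a field that includes mesenchyme, epidermis and a vessel, and labels all three.

4. She states the time after amputation for both assays, making clear that they describe the same stage.

5. She gives the fold change as a measurement of the whole blastema, and cites the hybridization for the cell type.

Her report should say directly that the transcript is enriched in the four-week blastema and is expressed by its mesenchyme.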